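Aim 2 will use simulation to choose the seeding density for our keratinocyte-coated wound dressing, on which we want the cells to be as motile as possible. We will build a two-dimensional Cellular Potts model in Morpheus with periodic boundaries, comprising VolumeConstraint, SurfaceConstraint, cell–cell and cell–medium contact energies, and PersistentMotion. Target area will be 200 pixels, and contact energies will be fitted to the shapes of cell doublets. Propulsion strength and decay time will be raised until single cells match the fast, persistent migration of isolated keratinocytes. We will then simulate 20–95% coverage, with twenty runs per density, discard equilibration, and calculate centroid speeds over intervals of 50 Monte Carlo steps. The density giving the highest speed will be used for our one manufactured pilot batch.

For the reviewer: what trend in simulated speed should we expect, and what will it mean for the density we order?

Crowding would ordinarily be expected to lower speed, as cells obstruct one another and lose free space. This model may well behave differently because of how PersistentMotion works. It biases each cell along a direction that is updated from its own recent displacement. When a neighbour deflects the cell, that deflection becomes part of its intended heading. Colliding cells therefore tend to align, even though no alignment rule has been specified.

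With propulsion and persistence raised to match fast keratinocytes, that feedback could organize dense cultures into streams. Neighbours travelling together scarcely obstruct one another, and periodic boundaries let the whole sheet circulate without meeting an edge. But must a strongly propelled cell turn or stop when it meets a neighbour? In a Potts model it may also come apart. The listed terms penalize changes in area and perimeter, yet none forbids a cell's pixels from separating. If propulsion is raised enough to overcome those penalties, cells could pass through one another in pieces, and centroid tracks would record this as ordinary migration. The error would be greatest where collisions are most frequent, and neither replication nor discarding equilibration would remove it.

There is thus a real risk that simulated speed will rise with coverage even though intact cells would slow down, sending the only pilot batch to the wrong end of the range. I would make the order conditional on two additions. The applicants should report the fraction of fragmented cells at each density and rerun the sweep with connectivity enforced. If the advantage of crowding disappears along with fragmentation, the original optimum should be discarded. Only if it persists would I consider streaming as its explanation.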